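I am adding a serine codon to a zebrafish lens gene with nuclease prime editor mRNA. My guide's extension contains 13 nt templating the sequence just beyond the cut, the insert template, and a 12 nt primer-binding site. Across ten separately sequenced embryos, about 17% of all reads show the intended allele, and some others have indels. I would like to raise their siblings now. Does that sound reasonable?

Yes, raise them. Exact insertions tend to be scarce in embryos when the guide lacks a homology arm and end joining must make the second junction, a shortfall that an abasic spacer does not detectably repair. Your 13 nt of downstream template already supplies that arm, so there is nothing to redesign. Your percentage also counts all reads, which makes it suitable for planning fish numbers. Some indels are normal with this editor. Outcross the adults, measure transmission from each, and sequence both junctions in the offspring you keep.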